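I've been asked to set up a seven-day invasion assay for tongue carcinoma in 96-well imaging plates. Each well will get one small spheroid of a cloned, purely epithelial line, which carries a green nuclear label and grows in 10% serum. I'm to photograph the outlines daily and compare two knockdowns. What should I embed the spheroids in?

I need a soft support to hold its shape for a week with living cells inside. That can fail when strongly contractile cells are given fibres to pull on, because they gather up the support and the object being measured.

In patient-derived head and neck cultures, the pulling probably comes from the accompanying fibroblasts, and adding collagen I can wreck the gel in about five days. Those cultures call for pure Matrigel, with invasion encouraged through the medium.

My wells, though, will hold a single epithelial clone. There are no fibroblasts for collagen to activate, so that reason for avoiding it doesn't apply. I'll use the ordinary invasion matrix, 1 mg/mL neutralised collagen I in 4 mg/mL Matrigel. I'll mix it on ice, embed the spheroids, set it at 37°C and feed with their usual medium.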